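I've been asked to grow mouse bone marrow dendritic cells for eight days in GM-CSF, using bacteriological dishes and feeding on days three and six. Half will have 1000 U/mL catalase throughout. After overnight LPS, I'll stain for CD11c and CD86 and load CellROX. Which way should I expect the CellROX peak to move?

My first thought is left, since peroxide crosses membranes. But I'll be draining something the cells make, for over a week. Given that long, a living source can change its output, so faster removal needn't mean a lower level.

Catalase is my drain, and the marrow cells are the source. Human monocyte-derived dendritic cells treated this way get about 60% brighter while medium peroxide drops by a third, probably because they produce more oxidant. If mine do too, I could blame a CD86 change on a shortage when there's an excess.

For mouse cells, I can only suspect a shift to the right. I'll measure supernatant peroxide with Amplex UltraRed and peroxidase in the same cultures I use for CellROX. I'll also give both arms vehicle or MitoQ, titrated from 20 nM to dim the signal without costing viability. If extra intracellular oxidant drives a CD86 change, MitoQ should reverse it.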